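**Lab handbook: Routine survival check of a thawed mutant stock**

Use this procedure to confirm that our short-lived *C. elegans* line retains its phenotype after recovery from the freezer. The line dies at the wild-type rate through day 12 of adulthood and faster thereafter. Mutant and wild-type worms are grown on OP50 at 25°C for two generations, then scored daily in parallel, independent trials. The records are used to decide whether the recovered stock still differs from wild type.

1. Note when the difference is expected, because timing determines the test. Logrank can miss effects confined to early adulthood, as often happens between bacterial diets at 25°C, and those call for an early-weighted Wilcoxon test. This line differs only late in life, so that concern does not apply.

2. Record the standard logrank test as primary before scoring. Early weighting would emphasize the ages at which these strains are alike and lose sensitivity.

3. Censor missing worms on the last day they were seen alive, so that losses are not counted as deaths.

4. Run `survdiff(Surv(day, dead) ~ genotype + strata(trial), data = stock, rho = 0)`. Stratifying compares each mutant group with its own concurrent control.

5. Report the Kaplan-Meier mean difference, its confidence interval, and the ages at 75% mortality, since a p-value does not give the size of the defect.

6. File the survival curves with the stock record. They should overlap early and separate late if the line has kept its phenotype.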